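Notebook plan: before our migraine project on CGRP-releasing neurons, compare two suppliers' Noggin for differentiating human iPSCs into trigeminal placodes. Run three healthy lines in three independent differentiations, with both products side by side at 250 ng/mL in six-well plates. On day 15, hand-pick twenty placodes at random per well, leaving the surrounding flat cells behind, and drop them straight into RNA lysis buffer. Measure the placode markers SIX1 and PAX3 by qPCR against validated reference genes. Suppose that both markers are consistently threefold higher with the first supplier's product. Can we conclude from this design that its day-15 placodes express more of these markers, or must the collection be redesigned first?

Start by matching what goes into the tube to what the claim is about. The tube contains picked placodes, and the claim concerns expression in placodes. Leaving the flat cells behind would matter if we wanted to know how efficiently the whole well differentiated, because picking discards information about yield. Here it helps, since harvesting everything would mix expression within placodes with the proportion of the culture they occupy.

Next, consider whether picking could create the difference. Choosing the best-looking structures could, but these are taken at random. A few flat cells may come along, yet to explain a threefold gap by dilution alone, they would have to supply about two thirds of the RNA in one group even if the other were perfectly clean. That is implausible for hand-picked structures. Larger placodes would give more RNA, but the validated reference genes correct for that, and immediate lysis leaves little time for expression to drift.

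Then ask what has really been repeated. The twenty placodes make one pooled sample, so the evidence comes from the three lines and three independent differentiations. Running the products side by side means that an unusually good line or week benefits both. A consistent threefold difference across those pairs is well beyond ordinary qPCR noise.

Finally, the products might differ in activity at the same mass concentration, and their placodes might differ in maturity or in the share of cells expressing each marker. These would be explanations for the result, and none would undo a statement about average expression in day-15 placodes at this dose.

Yes, you can conclude with good confidence that, at 250 ng/mL, the first supplier's Noggin gives day-15 placodes with about threefold more SIX1 and PAX3 mRNA in these lines. Keep the collection as planned.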